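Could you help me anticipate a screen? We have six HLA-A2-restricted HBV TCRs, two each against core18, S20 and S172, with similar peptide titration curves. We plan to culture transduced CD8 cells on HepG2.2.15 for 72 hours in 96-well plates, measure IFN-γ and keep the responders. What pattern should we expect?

You are asking a single target to report on three epitopes. Making an antigen doesn't ensure that each piece reaches the surface in amounts a receptor can detect, and titrations with added peptide can't reveal a shortfall.

HepG2.2.15 presents core18 and S20 well, so expect good TCRs against those to respond strongly. Both S172 TCRs may be silent, and your rule would then eliminate the whole epitope. Yet S172 TCRs that miss this line can recognize other targets. The evidence is thin, but scarce envelope plus modest avidity may be responsible, and cell background may contribute.

Don't drop them on that result. From the first run, include S-transfected HLA-A2-positive HeLa and high-envelope HepG2-SML, with antigen-negative controls for both backgrounds. Measure viability too, since killing of HepG2-SML can come with weak IFN-γ. Call an S172 TCR a nonrecognizer only where another S172 TCR responds specifically.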